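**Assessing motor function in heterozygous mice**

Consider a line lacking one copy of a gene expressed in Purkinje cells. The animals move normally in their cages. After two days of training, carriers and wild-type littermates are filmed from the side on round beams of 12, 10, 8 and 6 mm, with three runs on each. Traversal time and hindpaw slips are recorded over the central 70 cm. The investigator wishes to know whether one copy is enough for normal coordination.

Establish how each animal crossed before interpreting either measurement. A mouse unable to walk a beam can sometimes crawl it at ordinary speed, and its grip may leave fewer opportunities to slip.

With genotypes concealed, assign every run to a predefined category. In a walk, the belly stays clear and the paws step on top. In a crawl, the belly drags or the limbs clasp the sides. A fall, jump or rescue is a failure.

Walking success equals walked runs divided by all attempts, including failures. At each diameter, compare the numbers of mice that walked most runs using Fisher's exact test, with a threshold of 0.05/4 = 0.0125. Examine all four beams, because a deficit may emerge only at intermediate widths or only at the narrowest. Report times and slips by style.

More crawling at similar speed supports a masked deficit, provided weight and hanging-wire weakness do not explain it. Confirm it in an independent gait task.

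The evidence for masking comes from one line, and laboratories disagree. Check yours by comparing crawled and walked times on the same beam.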